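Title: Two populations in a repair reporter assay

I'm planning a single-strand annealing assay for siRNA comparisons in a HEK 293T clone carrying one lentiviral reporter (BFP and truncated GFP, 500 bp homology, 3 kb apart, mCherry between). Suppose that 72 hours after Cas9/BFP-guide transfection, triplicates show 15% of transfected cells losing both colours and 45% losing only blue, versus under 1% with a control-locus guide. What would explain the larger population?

The obvious explanation for the 45% is mutagenic end-joining. Cas9 cuts BFP, and repair leaves a small insertion or deletion that destroys blue fluorescence while sparing mCherry. Accurate repair restores the target and allows another cut, so these mutations accumulate. Single-strand annealing requires extensive resection to expose both repeats and deletes the intervening mCherry, which fits the 15% losing both colours. The low control-guide background ties both populations to cutting at the reporter.

Could this be a peculiarity of your clone or its integration site? Local chromatin and a clone's capacity for resection can shift the balance between pathways, so another clone might not give the same threefold ratio. To change the interpretation, however, the site would have to produce these colour losses by some other route, such as spontaneous silencing or instability. That would also appear with the control guide, where losses are under 1%. Your siRNA comparisons will all share the same clone and locus, so its particular baseline is common to every condition.

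Gene conversion from the truncated GFP can also remove blue while retaining red, but those cells turn green, are usually a small minority, and can be counted separately in that channel.

The straightforward reading holds: the larger population consists mainly of cells that repaired the BFP cut by end-joining, acquiring small inactivating indels and keeping mCherry.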